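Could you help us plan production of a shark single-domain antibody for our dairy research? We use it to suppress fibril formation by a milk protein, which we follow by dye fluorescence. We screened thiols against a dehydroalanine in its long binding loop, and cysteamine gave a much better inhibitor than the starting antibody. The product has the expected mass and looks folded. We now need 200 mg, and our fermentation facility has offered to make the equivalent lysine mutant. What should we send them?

Test a small batch of the lysine mutant directly against your adduct before committing the fermenter to it. In a single dilution series, include the starting antibody, the adduct, the mutant and a portion of mutant carried through the entire modification procedure. That portion reveals whether the treatment itself improves inhibition.

Plan for the mutant to lack the gain, and do not count on it retaining the starting activity. Addition to dehydroalanine yields D and L residues, while fermentation yields only L. Your improvement might reside in the D epimer or in a subtly rearranged loop, even though the protein looks folded. Neither cause is proven, and there is too little evidence to say how often transfer fails.

Then complete the work in this order.

1. Put the cysteamine adduct at adjacent positions to see whether any nearby positive charge will do. Also treat the starting antibody and confirm that its mass stays the same, which checks for reaction at its disulfides.
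2. Compare mechanisms. If a nucleation and growth model describes your milk protein, fit unseeded curves for k₊kₙ and k₊k₂, the elongation constant multiplied by the primary and secondary nucleation constants. Measure elongation separately with about 30% preformed seeds. Accept the mutant only if both mechanism and dose response match.
3. Unless it passes, send the facility the cysteine precursor. Start with a small batch of reduced, desalted protein at 75–100 μM, and incubate it with 500 equivalents of 2,5-dibromohexanediamide for five hours at pH 8 and 37°C. Follow with 500–1,000 equivalents of cysteamine for about an hour if the site is accessible.
4. Adjust both times by LC-MS as you scale up. Assay each lot for inhibition, because the epimers weigh the same.
5. If you want greater potency, try close relatives of cysteamine, such as its dimethylated analogue, and check their melting temperatures.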